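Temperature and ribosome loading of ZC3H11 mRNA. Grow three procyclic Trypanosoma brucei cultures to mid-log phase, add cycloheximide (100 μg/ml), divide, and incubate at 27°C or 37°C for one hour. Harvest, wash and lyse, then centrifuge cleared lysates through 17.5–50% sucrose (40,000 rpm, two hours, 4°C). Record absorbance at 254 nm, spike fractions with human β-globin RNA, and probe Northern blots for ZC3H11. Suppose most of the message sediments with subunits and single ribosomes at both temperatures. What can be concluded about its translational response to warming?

I'd be tempted to read matching profiles as evidence that warming doesn't recruit ZC3H11 mRNA into polysomes, but I first need to ask whether the message was free to move. The cycloheximide goes in before the cultures are divided and warmed. At 100 μg/ml, it arrests elongation within minutes, so both halves spend essentially the whole hour with stalled ribosomes.

To build a polysome, each ribosome must move away from the start codon and make room for the next. Even if 37°C strongly stimulated initiation on this message, an empty transcript could gain only about one ribosome, perhaps with small subunits queued behind it. It would still sediment with subunits and monosomes. This is a nearly complete block of the response being tested, so I'd expect similar profiles whether or not warming normally activates translation. The globin spike corrects recovery between fractions and cannot repair that, while healthy polysomes in the absorbance trace could simply be those frozen beforehand.

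I also wonder whether the drug created the light distribution by accumulating ribosomes near start codons. That could shift some free message into the monosome peak, but cycloheximide preserves existing polysomes, so it is unlikely to turn a heavily loaded message into a lightly loaded one. The profiles are therefore reasonably consistent with poor loading in the starting culture at 27°C.

I can conclude nothing about the translational response to warming, because translation was frozen before the temperature changed. I would divide the cultures, incubate them for an hour at 27°C or 37°C without drug, and add cycloheximide only for the last few minutes or at harvest, keeping it in the wash and lysis buffers. A shift of ZC3H11 into polysome fractions at 37°C would then support increased ribosome loading.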